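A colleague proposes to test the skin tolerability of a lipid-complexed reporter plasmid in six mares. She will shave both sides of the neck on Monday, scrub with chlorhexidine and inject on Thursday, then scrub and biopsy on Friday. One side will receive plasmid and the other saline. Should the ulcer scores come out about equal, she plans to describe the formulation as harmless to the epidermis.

Equal scores can arise because both sides are already damaged. Horse skin develops microscopic ulcers from being shaved and scrubbed, even with nothing injected, and a Monday shave does not spare Friday's saline sites. That background could conceal an effect of the plasmid, if there is one.

She should keep preparation identical, add a prepared patch that receives no injection, and read coded slides. Only ulceration above each mare's own controls counts against the formulation. If both sides are similarly ulcerated, she should replace "harmless" with "epidermal safety could not be determined".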